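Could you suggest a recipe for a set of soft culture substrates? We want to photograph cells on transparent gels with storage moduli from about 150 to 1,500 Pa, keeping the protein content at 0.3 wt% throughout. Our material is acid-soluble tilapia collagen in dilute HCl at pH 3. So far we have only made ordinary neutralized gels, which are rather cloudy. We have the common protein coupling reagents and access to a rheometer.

Your collagen is still dissolved in acid, so chemical crosslinks can set it without cloudy fibrils. Skip the neutralizing buffer and mix it on ice with EDC and NHS in salt water, holding the NHS:EDC molar ratio at 0.1. The familiar ratios of 0.5–1 make stiffness respond irregularly to dose. Vary final EDC from 22 to 100 mM, with NHS from 2.2 to 10 mM, to cover your range. Stiffness climbs steadily and then levels off without falling, while 10 mM EDC cannot form a stable gel. Confirm the moduli for your own lot.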